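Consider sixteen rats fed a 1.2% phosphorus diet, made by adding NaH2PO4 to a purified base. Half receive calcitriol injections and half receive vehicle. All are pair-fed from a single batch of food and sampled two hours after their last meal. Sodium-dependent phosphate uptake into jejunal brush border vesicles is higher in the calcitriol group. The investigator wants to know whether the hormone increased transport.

A hasty verdict that the acidic phosphate salt spoils this comparison would discard a sound result. That concern arises when groups receive different amounts of a dihydrogen salt, because acid load then rises along with phosphate, and a sodium chloride control does not reproduce it. Such experiments need diets matched for pH with a blend of monobasic and dibasic salts. Whether acidity actually changes the direction of intestinal adaptation is unsettled, and reports are mixed, so anyone varying phosphate should test both formulations.

Here, every rat ate the same amount of the same batch. Dietary phosphate, sodium and acid were equal between groups, and the treatment came by injection. No reformulation or extra diet group is needed.

Proceed with the usual analysis. Subtract sodium-free uptake from uptake with sodium, normalize to vesicle protein, and average the replicates for each rat. Compare the groups with Welch's t-test and give the difference with its confidence interval. If the interval excludes zero, report that calcitriol increased jejunal vesicle uptake in rats on this diet.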